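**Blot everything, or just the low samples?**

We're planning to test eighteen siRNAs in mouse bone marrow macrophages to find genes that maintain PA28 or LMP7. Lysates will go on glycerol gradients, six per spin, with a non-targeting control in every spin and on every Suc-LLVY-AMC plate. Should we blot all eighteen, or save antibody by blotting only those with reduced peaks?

**Best answer**

Most people would ask about drift between runs, but your matched controls cover that. I'd look at the filter in your second option, which assumes that losing a part must slow the whole. Where other parts can cover for it, real hits get rejected before anyone examines them.

Your PA28 hits could go that way, as its removal can barely move the macrophage peak, possibly because 19S caps keep the particles active. So could your LMP7 hits, since β5 takes the vacant position. Published results on that swap point down, sideways and up, and the disagreement is unresolved.

Blot all eighteen for both PA28β and LMP7, using unfractionated lysate, and call depletion from the bands. Cleavage can miss either loss. Experience varies among labs, so start with replicate gradients of wild-type, PA28-deficient and LMP7-deficient cells to learn whether your peak moves, and which way. Even if it does, keep blotting everything, because partial knockdown may behave differently from a knockout.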